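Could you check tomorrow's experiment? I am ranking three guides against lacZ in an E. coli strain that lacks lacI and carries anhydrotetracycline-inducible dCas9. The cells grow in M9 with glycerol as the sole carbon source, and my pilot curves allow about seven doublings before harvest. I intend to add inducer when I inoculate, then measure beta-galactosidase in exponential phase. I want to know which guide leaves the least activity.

Adding inducer at inoculation is standard, but it can give a weaker growth defect when the target is needed to use the sole carbon source, perhaps because poorly repressed cells take over. Your cells live on glycerol, which does not require LacZ, so that concern does not apply.

Induce from the start as planned, giving this stable enzyme all seven doublings to dilute. Include an induced non-targeting control and harvest at matched OD. Divide each strain's Miller units by the control's, and choose the guide with the lowest ratio across replicates.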